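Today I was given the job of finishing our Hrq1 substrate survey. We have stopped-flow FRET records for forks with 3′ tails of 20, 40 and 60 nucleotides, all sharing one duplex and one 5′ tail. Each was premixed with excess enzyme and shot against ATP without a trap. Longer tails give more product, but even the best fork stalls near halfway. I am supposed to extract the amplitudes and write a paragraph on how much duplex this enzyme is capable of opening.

Each of these curves adds up many binding attempts by protein that first sat on DNA without nucleotide. Its height therefore reflects how the reaction was assembled as well as the tail length. Hrq1 given ATP beforehand can reach a plateau around twice as high, so fitting only the existing records could make me describe a limit the enzyme does not have.

1. The essential job is to measure every fork in both orders. I will pair enzyme plus DNA, started with ATP, against enzyme plus ATP and magnesium, started with DNA. Each gets five minutes at 37 °C and final concentrations of 2 nM fork, 100 nM Hrq1, 10 mM magnesium and 2 mM ATP.

2. I will try other waiting times and ATP levels, remembering that more ATP may inhibit. Consumption before the shot is basal kcat × syringe enzyme concentration × time.

3. My model will be F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], reduced to one phase where adequate. I will tabulate total amplitudes and rates, noting that DNA-started rates include binding.

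4. I will assay size-exclusion fractions individually. ATP can break up oligomers, but monomers benefit too, so a monomeric sample does not excuse skipping the comparison.

5. I will add a substrate lacking the 5′ tail, since both arms affect yield.

6. To see what one binding event achieves, I will shoot preformed complexes against ATP plus excess single-stranded DNA. ATP preincubation cannot substitute for that experiment.

7. ATPase-dead Hrq1 must show no gain. If the active enzyme shows none either, I will look into reannealing, inactivation and depleted ATP.

My paragraph will tie every amplitude to its fork, order of addition and turnover regime. I will leave the mechanism open, because reorganization, thermal stabilization and avoidance of unproductive binding all remain possible.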